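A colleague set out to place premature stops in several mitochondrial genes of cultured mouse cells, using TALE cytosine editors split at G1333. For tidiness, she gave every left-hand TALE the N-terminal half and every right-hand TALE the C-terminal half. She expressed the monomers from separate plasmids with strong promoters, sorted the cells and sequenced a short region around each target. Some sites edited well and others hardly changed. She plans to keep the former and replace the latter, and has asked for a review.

The weak sites should not be dropped yet. A fixed left-right layout ignores which strand holds the cytosine, and the placement of the halves influences which strand is edited, probably through how the reunited enzyme meets the helix. Some of her failures may be good sites approached the wrong way round.

She should begin by recording each target's strand and confirming that the cytosine follows a thymine. Tryptophan stops require editing the noncoding strand, and glutamine stops require editing the coding strand. The coding sequence is on the light strand for all the mouse mitochondrial proteins except ND6.

Each site needs two TALEs per side, with spacers of 14–20 base pairs, a roughly central target and few competing cytosines. The essential correction is to fuse G1333-C to the TALE recognizing the strand without the target, and G1333-N to the TALE recognizing the strand with it. Heavy-strand targets thus take G1333-C on the light-strand TALE, and light-strand targets take the reverse. The domain order is mitochondrial targeting signal, TALE, deaminase half and uracil glycosylase inhibitor.

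This default has been checked in just one cell line and does not cover cytosines at the spacer's edge. She should compare both orientations in sorted cells after a week, then try all four pairings in the winner.

Her short sequencing windows also hide damage elsewhere. She should sequence the entire mitochondrial genome, penalize off-target sites above 5% heteroplasmy, and divide the mean non-target cytosine-to-thymine frequency by that of untreated cells. Where this is high, she should turn expression down with a hammerhead ribozyme between the stop codon and polyadenylation signal or with T2A-linked monomers. Using both can restore background levels. Plasmids holding both halves may need bacterial DddIA during cloning.

She should then confirm that target editing remains adequate, and expect about four rounds to approach homoplasmy.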